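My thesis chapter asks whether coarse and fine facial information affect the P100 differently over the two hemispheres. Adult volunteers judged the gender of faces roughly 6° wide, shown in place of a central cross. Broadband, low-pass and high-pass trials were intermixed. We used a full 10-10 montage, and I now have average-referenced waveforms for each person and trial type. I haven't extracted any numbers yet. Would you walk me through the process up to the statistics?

1. Commit to PO7 and PO8 for all trial types, subject to a polarity check. The usual choice of O1, Oz and O2 is risky because small, foveal high-pass faces can produce a negative peak at all three in the P100 period. An overlapping negativity evoked by fine detail is the probable reason. Mixing these channels with lateral ones would be expected to reduce only the high-pass amplitude and distort its timing.

2. Carry out that check before scoring. Display a grand average for each trial type at Oz, O1, O2, PO7 and PO8, plus scalp distributions at roughly 100 ms. Keep the types apart, or the broadband and low-pass positivities may swamp the reversal. Admit only channels with a positive-going peak in all three, ignoring which gives the best effect. The reversal has been described only qualitatively, and results elsewhere are mixed, so your plots may show that O1 and O2 are usable.

3. Define a shared search window, beginning with 60 to 140 ms. The high-pass peak can fall near that upper limit, so move the limit later as needed to leave space around every peak. Assume no ranking in time or size, since labs differ on both.

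4. Within each volunteer's average for each trial type, locate the highest local maximum at PO7 and PO8 separately. Save its amplitude and latency.

5. Review the selections by eye. A clear positive peak counts, early or late, if it comes before the N170, the trough at P7 and P8 between 130 and 200 ms. If selections bunch at a boundary, widen the window for all types and repeat. Flag any missing peak and look for inverted polarity before interpreting it.

6. Submit amplitude and latency to separate 3 × 2 repeated-measures ANOVAs, crossing spatial frequency with hemisphere. Confirm that the resulting order matches the waveforms. Some overlap may persist laterally, so an earlier peak would not by itself demonstrate faster processing.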